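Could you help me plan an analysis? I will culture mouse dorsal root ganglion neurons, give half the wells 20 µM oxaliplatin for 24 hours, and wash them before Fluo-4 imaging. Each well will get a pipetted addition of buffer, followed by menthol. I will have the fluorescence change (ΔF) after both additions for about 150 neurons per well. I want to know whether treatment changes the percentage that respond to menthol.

Fix an upper limit for your responder cutoff before comparing groups. Place it above the buffer noise of untreated wells and below clear menthol responses, and hold acquisition settings constant. In each well, calculate the mean plus three standard deviations of buffer ΔF. Score menthol responses against that value or your limit, whichever is lower.

Your oxaliplatin exposure makes some human iPSC-derived nociceptors give real calcium responses to buffer. These lift an unrestricted cutoff, and any agonist response beneath it goes uncounted. That is known for one line and pipetting setup, so check for it in your mouse neurons. Plot the unrestricted cutoffs by treatment, and inspect traces and images of the largest buffer signals. Where drift or movement explains the spread, keep the higher cutoff and repair the acquisition.

The limit is workable, though how many true responders it recovers is unsettled. If you find real transients, apply it, report the percentage of neurons whose buffer ΔF exceeds it, and run the menthol comparison with and without those neurons.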